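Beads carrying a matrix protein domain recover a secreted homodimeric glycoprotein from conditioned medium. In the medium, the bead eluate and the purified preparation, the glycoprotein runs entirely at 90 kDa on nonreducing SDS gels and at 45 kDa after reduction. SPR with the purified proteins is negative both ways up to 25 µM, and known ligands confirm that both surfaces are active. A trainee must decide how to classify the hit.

**What would make a dimer's negative result suspect?**

The bait might have captured free subunits through a face that purified dimers bury. Noncovalent dimers are therefore retested after a short acid pulse has halved their immobilized signal.

**Does that explanation fit this sample?**

It does not. The gels show disulfide-linked dimers throughout, including in the captured material. The beads and chip encountered the same form, and acid would not separate its chains.

**How should the trainee proceed?**

The trainee should accept the controlled negative, record that direct binding was not detected, and turn to the next candidate.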